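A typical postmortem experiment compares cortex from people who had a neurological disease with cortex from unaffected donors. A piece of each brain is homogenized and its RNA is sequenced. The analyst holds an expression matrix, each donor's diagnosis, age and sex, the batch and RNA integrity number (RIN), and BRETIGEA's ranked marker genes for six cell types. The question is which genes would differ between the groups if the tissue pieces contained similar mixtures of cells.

Bulk expression arises as a weighted sum: each cell type contributes its abundance times its expression per cell. For a marker g specific to one type, this reduces to

`x_g = a_g × p + e_g`

Here p is abundance, a_g is expression per unit abundance, and e_g collects regulation and noise. If these errors are independent of each other and of p, two markers correlate at `sqrt(R_g × R_h)`, where R is the share of a marker's variance explained by abundance.

Markers that track abundance well must therefore correlate with each other, and different subsets must yield similar estimates. An estimator returns numbers regardless, so including every available type can add a covariate that mainly reflects marker choice. The procedure follows.

1. Calculate the median pairwise Pearson correlation among each type's top 100 markers. Expect about 0.1 for oligodendrocyte progenitors (OPCs) and 0.4–0.8 for the others. These are guides rather than validated cutoffs.
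2. Estimate composition from 50 random markers out of each top 500, or 25 out of 250 for OPCs. Repeat 100 times and correlate the runs. Nested lists would build in agreement, as would comparing a score with its own markers.
3. Exclude incoherent, unstable types. By default, this removes OPCs and leaves five.
4. Estimate those using BRETIGEA's SVD scores, or digital sorting with medians of linear-scale marker expression.
5. Fit expression not previously corrected for covariates with `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. Omit one type if the estimates sum to one.
6. Check that the relative composition shifts are plausible, and compare with the unadjusted fit, where neuronal loss can masquerade as downregulation.

Assigning changes to particular cell types requires further modeling. The OPC expectation applies to aged temporal and prefrontal cortex, so reassess it for other ages, regions or panels.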